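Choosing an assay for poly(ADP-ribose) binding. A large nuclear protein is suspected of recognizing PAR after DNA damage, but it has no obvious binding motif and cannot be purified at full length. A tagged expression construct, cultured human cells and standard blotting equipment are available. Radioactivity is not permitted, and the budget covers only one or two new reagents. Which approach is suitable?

I would immunoprecipitate the tagged protein and test it in a nonradioactive PAR overlay assay. This avoids conventional purification and needs only purified PAR and an anti-PAR antibody such as 10H.

- Express the protein in undamaged cells, adding a PARP inhibitor if available to minimize endogenous PAR. Immunoprecipitate with 500 mM NaCl washes to remove partners.
- Run the eluate on a low-percentage SDS gel, transfer to nitrocellulose, and wash in TBST to allow some refolding.
- Incubate with roughly 100 nM PAR in TBST for an hour at room temperature.
- Wash several times with 150 to 500 mM NaCl, block with milk, and probe for PAR.
- Include the tag alone, histones as a positive control, and a duplicate membrane without added PAR, which reveals polymer already attached to the protein.

A PAR-dependent band at the protein's size is good evidence of direct binding, because the gel separates it from its partners. Repeat with excess DNA or RNA as competitor, since basic proteins often bind any polyanion.

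A negative result is inconclusive, as folded binding domains may not survive SDS and large proteins transfer poorly. Check transfer with a tag blot. Then try the native version by incubating the washed, protein-loaded beads with PAR, washing again, and dot blotting the released polymer on positively charged nylon. This preserves folding, although a surviving partner could account for the signal.

If you already have an anti-PAR antibody and prefer a pulldown, buy biotinylated PAR and streptavidin beads instead. Testing overlapping fragments in either format can locate the binding region and helps when full-length expression is poor.

For cellular relevance, immunoprecipitate after 10 minutes of 1 mM hydrogen peroxide and blot for PAR, ideally with PARP and PARG inhibitors in the lysis buffer. That supports association after damage, but cannot alone distinguish binding from covalent modification. Before trusting a negative, compare input PAR with that of cells expressing the tag alone, since an overexpressed protein can suppress PAR production, as CHD6 does, and leave little to co-precipitate.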